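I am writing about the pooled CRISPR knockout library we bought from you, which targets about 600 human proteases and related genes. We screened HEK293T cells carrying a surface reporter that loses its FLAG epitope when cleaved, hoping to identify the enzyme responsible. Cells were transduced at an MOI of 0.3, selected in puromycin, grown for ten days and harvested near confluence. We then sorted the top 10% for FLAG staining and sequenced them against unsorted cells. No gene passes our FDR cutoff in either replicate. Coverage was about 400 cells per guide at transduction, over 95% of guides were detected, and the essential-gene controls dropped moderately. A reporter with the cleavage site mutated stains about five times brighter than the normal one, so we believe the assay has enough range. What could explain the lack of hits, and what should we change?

My best bet is redundancy. HEK293T cells express overlapping proteases, such as furin and its relatives or ADAM10 and ADAM17, so single knockouts may barely shift staining. Your fivefold window represents losing all cleavage.

Test this by treating reporter cells for 24 hours with class inhibitors, starting with 25 to 50 µM decanoyl-RVKR-CMK for convertases and 10 µM marimastat for metalloproteases. If one approaches the uncleavable control, knock out that family's members singly and in combination, or rescreen with the leading candidate already deleted.

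The next possibility is a noisy sort, since FLAG alone also selects cells that simply express more reporter. Gate on FLAG relative to a tag retained after cleavage, and compare the top and bottom 10%. Coverage matters here too: sorting 400 cells per guide leaves only 40 in your bin, so collect 300 to 500 per guide per bin and amplify all the DNA. Harvest at about 70% confluence with EDTA, because trypsin can remove FLAG.

Finally, moderate essential-gene dropout could mean incomplete editing. Check that a guide against a surface marker such as CD81 gives at least 80% negative cells. If not, use a more active Cas9 clone and allow 14 days.

Before rescreening, check your existing rankings. Related proteases near the top of both replicates deserve individual testing regardless of FDR.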